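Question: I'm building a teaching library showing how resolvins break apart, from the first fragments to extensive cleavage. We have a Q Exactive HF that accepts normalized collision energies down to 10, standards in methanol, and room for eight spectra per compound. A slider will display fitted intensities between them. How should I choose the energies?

Best answer: You need eight different outcomes, but so far you know only which inputs are permitted. An instrument's permitted range can be wider than its effective one, and choices in the unresponsive portion yield copies.

Starting with 10, 12, 14 and 16 could therefore fill half your library with one picture, while the slider displayed changes invented by the fit.

For lipid mediators on this instrument, relative intensities often hardly move until about NCE 18, conceivably because of a minimum delivered energy. Don't assume that delicate compounds are exempt.

Start with repeated scans at 10, 18 and 20. Provided that 10 matches 18 and 20 differs, finish with 22, 24, 27, 32 and 40. Shift the closely spaced points down if 10 and 18 differ, or up if all three match. Show the plateau as one measured spectrum, and let the slider operate only above its edge.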